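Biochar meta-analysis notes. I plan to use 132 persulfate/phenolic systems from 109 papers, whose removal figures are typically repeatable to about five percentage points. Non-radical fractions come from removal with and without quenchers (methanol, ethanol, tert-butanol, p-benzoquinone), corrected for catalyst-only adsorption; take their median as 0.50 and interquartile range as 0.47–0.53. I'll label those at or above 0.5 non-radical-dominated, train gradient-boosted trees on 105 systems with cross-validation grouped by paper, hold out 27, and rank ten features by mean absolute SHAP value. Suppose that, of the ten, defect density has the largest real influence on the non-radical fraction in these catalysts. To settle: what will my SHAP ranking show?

The obvious expectation is that defect density will rank first, since it has the largest real influence and SHAP measures how much the model relies on each feature. That requires the labels to reflect real differences between catalysts.

A cutoff at 0.5 would do little harm if most systems lay well away from it. Here, half lie within 0.03 of it. Each fraction is essentially a ratio of two removal figures, each uncertain by about five points. For 45% removal with quencher and 90% without, that gives an error of roughly 0.06, before adsorption correction or differences between quenchers. My interquartile range implies a standard deviation of only about 0.045 if the distribution is roughly normal. Measurement error alone could therefore account for the whole central spread, and labels for the middle half are close to coin tosses.

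Boosted trees will still find splits in 105 systems, and SHAP will still rank the features behind them, often favouring continuous variables that offer many possible splits. Grouping by paper prevents leakage but cannot repair labels. I expect validation accuracy near chance, and with 27 held-out systems, anything from roughly 30% to 70% is compatible with guessing.

Modelling the continuous fraction would preserve whatever information the tails hold, although it cannot remove the noise. I should compare performance against shuffled outcomes, bootstrap the ranking by paper, and see whether cutoffs of 0.47 and 0.53 reorder it. Recovering the real influence will probably take more systems with clearly high or low fractions, or more precise measurements on a series that varies defect density.

As planned, my SHAP ranking will be unstable and mostly reflect which side of 0.5 the errors happened to fall. Defect density could land almost anywhere, and even first place would not establish that it controls the pathway.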